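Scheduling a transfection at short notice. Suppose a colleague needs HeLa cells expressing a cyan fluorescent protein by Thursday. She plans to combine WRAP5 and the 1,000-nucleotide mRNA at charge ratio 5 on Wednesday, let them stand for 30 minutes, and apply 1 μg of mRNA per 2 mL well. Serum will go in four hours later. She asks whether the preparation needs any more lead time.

No more lead time is needed. Membrane damage is a concern when HeLa cells get freshly mixed WRAP5 particles at 2 μg per well, where lactate dehydrogenase release is about 20% or higher. That is the dose for which a month of storage at 4 °C is an option.

Her wells will get 1 μg, and fresh particles are nontoxic at that amount. She should mix 3 nmol of peptide with each microgram of mRNA on Wednesday, transfect as planned, and look at the cells on Thursday.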